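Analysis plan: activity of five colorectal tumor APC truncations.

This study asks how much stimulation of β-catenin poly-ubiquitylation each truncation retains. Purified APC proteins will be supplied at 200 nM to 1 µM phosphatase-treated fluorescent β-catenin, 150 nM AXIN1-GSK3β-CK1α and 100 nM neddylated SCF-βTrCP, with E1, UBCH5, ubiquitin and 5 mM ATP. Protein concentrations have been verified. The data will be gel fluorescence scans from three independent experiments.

All compared reactions, including wild-type and no-APC references, will run under partial GSK3 inhibition, provisionally 5 µM CHIR-99021 for 30 minutes. Otherwise, AXIN1-driven conversion would crowd the variants together. This treatment preferentially lowers APC-independent activity and should give an approximately sixfold window.

Because support for the dose is limited, a 0 to 20 µM pilot will fix it by maximizing the reference ratio while preserving measurable background and unspent substrate.

The endpoint is [f(truncation) − f(no APC)]/[f(wild type) − f(no APC)], where f is the poly-ubiquitylated share of lane fluorescence.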